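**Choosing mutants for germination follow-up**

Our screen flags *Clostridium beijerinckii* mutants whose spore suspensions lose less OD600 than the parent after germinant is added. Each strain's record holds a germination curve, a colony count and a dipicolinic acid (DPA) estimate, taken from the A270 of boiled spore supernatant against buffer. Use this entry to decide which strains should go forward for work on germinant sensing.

1. Reassess DPA with an unboiled control for every preparation. Spores almost devoid of DPA can shed enough other UV absorbers to look normal. Their OD600 may also fall only half as far during germination, mimicking a sensing defect.
2. Use three independent preparations per strain, because background varies. Keep paired 1 ml aliquots of 2 × 10^7 spores for an hour, one boiling and one at 37°C, then pellet.
3. Record both supernatants' A270 and subtract unboiled from boiled to isolate what boiling released.
4. Confirm by terbium fluorescence, which is specific for DPA. Incubate 10 µl supernatant in 115 µl Tris-buffered saline, with and without 800 µM terbium chloride, for 15 minutes. Read against standards (excitation 270 nm, emission 545 nm). Prefer this result if spiked DPA is recovered.
5. Advance strains with confirmed normal DPA. Investigate the others for DPA defects first, since their sensing may be intact.

This background is known from *C. difficile* mutants. Your controls will show whether our species shares it.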